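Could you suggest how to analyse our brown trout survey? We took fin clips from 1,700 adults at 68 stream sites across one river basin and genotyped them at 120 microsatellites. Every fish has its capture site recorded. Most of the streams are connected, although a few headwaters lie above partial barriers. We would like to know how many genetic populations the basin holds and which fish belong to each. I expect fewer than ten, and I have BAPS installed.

A quick analysis could report too few populations, with the headwater fish absorbed into their larger neighbours. It is tempting to set the maximum number of clusters, K, to 20 and accept any repeatable answer below it. However, that maximum also controls how finely BAPS divides the sample at the start. With 1,700 fish, small and weakly differentiated groups lost at that stage may never be recovered, so replicates can agree on an inferior partition.

1. Run clustering of groups first, with the 68 sites as groups. Try ten runs at a maximum K of 30. This is a far smaller search.
2. Save the best log marginal likelihood (logML) as your benchmark. Any partition of sites is also a partition of fish, and logML is calculated analytically, so the scores are comparable provided the fish, loci and likelihood model are identical. Under a uniform prior, the posterior odds of partition A over B are exp(logML_A − logML_B).
3. Cluster individuals, with replicates. A best score below the benchmark proves that the search missed a better solution.
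4. Raise the maximum through 100, 300, 500 and 800, continuing until logML matches or exceeds the benchmark and stops improving. This step matters most, and a plateau below the benchmark is not convergence. These particular values rest on limited evidence, so let your scores decide how far to go. You can script the runs across several computers.
5. If your version permits it, also start an individual search from the best site partition, which may succeed with a much lower maximum.
6. Keep the highest-scoring partition and check whether both routes group the same fish. Only then estimate admixture. Report every maximum tried and the scores at both levels.

Passing the benchmark does not guarantee the global optimum. Check small clusters for close relatives too, because a trout family can score well without being a population.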